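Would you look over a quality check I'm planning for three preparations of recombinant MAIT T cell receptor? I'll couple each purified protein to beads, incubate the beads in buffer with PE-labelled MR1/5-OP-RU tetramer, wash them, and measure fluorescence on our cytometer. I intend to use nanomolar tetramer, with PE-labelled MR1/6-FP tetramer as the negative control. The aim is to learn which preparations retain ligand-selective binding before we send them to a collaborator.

Keep MR1/6-FP as your negative control and run the assay as planned. The circumstance that calls its silence into question is a functional assay with dendritic cells, where high concentrations can lead MR1T cells to secrete IFN-γ even though plate-bound tetramer does not. Even that amounts to a qualitative result with a single clone. Your tubes contain beads and purified proteins, and you are measuring bound fluorescence, so there is no cellular response to worry about.

First, couple equal amounts of each receptor preparation to equal numbers of beads, and block the remaining surface. Prepare blocked beads without receptor as well. If you have a preparation already known to bind, include it as a positive control.

Second, divide each bead set among buffer alone, MR1/5-OP-RU tetramer and MR1/6-FP tetramer, in replicate. Use the two tetramers at the same concentration and with the same PE conjugate, so that their brightness can be compared.

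Third, incubate all tubes for the same time at the same temperature, protected from light, and wash them identically.

Fourth, acquire everything with one set of instrument settings. Gate on single beads, make sure the brightest sample is on scale, and record median PE fluorescence.

Fifth, subtract each tetramer's signal on receptor-free beads from its signal on receptor-coated beads. This removes the contribution of tetramer sticking to the bead surface. Then compare the corrected 5-OP-RU and 6-FP values for each preparation.

If a preparation binds neither tetramer, confirm that it actually coupled, for example by staining for its purification tag, before you blame its folding. Send your collaborator the preparations that show clear, reproducible MR1/5-OP-RU binding with little or no binding of the matched MR1/6-FP control.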